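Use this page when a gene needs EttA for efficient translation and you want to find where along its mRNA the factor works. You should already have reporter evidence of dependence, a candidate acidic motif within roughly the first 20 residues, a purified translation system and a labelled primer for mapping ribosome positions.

1. Prepare native and motif-neutralised templates, so that specificity can be judged.
2. Toeprint both with buffer, active EttA and ATPase-deficient EttA-EQ2, initially at 5 µM protein. Buffer may show nothing, probably because ribosomes dissociate, whereas EQ2 can retain them.
3. Dilute EQ2 if only the start band appears, since some ribosomes must escape initiation.
4. Require internal bands to vanish on the identically treated neutralised template, because EQ2 itself inhibits translation. Count back 15–16 nucleotides to the P site.
5. Confirm with reporter point mutants, as few templates have been tested this way.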